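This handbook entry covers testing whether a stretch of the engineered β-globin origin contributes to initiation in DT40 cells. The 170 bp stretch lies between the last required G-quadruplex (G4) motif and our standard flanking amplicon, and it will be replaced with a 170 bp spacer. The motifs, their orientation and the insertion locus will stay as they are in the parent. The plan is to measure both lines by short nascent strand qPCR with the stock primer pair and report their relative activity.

Use the stock pair for both lines. Edits in this region need new primers when they appreciably change how far the amplicon lies from the motifs. A shortened β-globin origin in DT40 gives roughly double the signal when measured less than 200 bp closer, so a plain deletion can pass for a gain in initiation. Here the spacer puts back exactly the length removed.

1. Confirm the distance on the edited sequence. Count from the last required G4 to the amplicon, 3′ along the G-rich strand, using the same landmarks as in the parent. Taking out 170 bp and adding 170 bp leaves a net change of zero, so the stock amplicon is already at the matched distance.

2. Leave the amplicon where it is. Moving it 170 bp into the flank would be right for an unfilled deletion. In this construct, that move would put it further from the motifs than it is in the parent and introduce a difference in measuring position.

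3. Calibrate the pair on genomic DNA from each line. This keeps a difference in amplification from being read as a difference in the amount of nascent DNA.

4. Prepare short nascent strands from both lines in the same way, and run them in replicate with the stock pair. Consistent handling keeps the preparations comparable, and replicates show how much scatter to expect.

5. Express the spacer line's calibrated signal relative to the parent's, without any adjustment for position. Both readings come from the same distance, so there is no spacing difference to correct.

The comparison assumes that initiation stays in the same place relative to the motifs. Switching a G4 to the other strand can move it, but this design leaves the motifs untouched. Proceed with the primers already in the freezer, and report the ratio as the effect of replacing the sequence.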